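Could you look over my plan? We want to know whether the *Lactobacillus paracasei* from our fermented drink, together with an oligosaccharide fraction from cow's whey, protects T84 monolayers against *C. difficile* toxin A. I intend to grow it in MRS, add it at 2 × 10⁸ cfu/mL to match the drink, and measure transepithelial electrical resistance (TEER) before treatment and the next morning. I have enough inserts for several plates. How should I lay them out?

Your morning reading will be the outcome of a night in which live bacteria, sugars and epithelium act on one another, and more bacteria need not mean more protection. With *L. rhamnosus*, the three together produce an unidentified soluble protective activity. Protection is greatest from a starting 10⁵ cfu/mL and absent above 10⁷, for unknown reasons. *L. paracasei* also protects with these oligosaccharides at 10⁵, although its own peak is not established. Testing only the drink's density could therefore hide a real effect.

1. Prepare tenfold inocula from 10⁴ to 10⁸ cfu/mL, plus your planned 2 × 10⁸. This series matters more than anything else in the layout.
2. Test each with and without oligosaccharides. A lactose-depleted whey fraction works at 5 mg/mL.
3. Record baseline TEER, and put the bacteria directly on the cells in antibiotic-free medium. Penicillin–streptomycin or a separating insert abolishes protection.
4. After 2 hours, add enough toxin to bring unprotected wells to 20% of baseline in about 20 hours.
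5. Include toxin alone, oligosaccharides with toxin, and 20% MRS with toxin as a positive reference.
6. Test the amount of broth your inocula carry over, since MRS itself protects. If that amount protects, try washing the bacteria.
7. Divide each final TEER by its baseline, and compare the combination with its controls at every density.

Choose from the challenged combination wells. With *L. rhamnosus*, bacteria alone protect weakly and peak a hundredfold higher than the pair, so that series is a poor guide. High TEER without toxin is no basis for choosing either. Do not discard acidic wells, since protective cultures reach about pH 5.

If a lighter inoculum wins, confirm it and use it. If the drink's density does as well, keep it. If nothing protects while MRS does, reconsider the oligosaccharide dose or the pairing.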